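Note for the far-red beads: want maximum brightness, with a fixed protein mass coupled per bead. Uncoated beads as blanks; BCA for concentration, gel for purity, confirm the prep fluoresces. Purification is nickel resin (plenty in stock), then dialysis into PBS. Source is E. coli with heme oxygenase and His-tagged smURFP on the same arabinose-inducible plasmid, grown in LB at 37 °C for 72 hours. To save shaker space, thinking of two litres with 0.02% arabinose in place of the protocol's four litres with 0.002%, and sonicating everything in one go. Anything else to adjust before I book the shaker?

With a fixed protein mass on each bead, brightness depends on the fraction of smURFP carrying biliverdin. Empty protein takes up the same coupling capacity and gives no light.

Arabinose induces both genes, but their products need not keep pace. More inducer can quickly raise the amount of smURFP polypeptide, whereas biliverdin production also depends on the cell's heme supply, reducing power and oxygen. Extra heme oxygenase cannot make up for scarce substrate. Tenfold more arabinose therefore risks a good protein yield with poorer chromophore occupancy, and the 72-hour incubation does not guarantee that stationary cells will catch up.

Nothing downstream would correct or clearly expose that. Nickel resin binds the tag on empty and loaded protein alike, BCA counts both, and they look essentially the same on a stained gel. A partly loaded prep still fluoresces, and its beads will still outshine uncoated blanks. Dialysis is harmless because the attached biliverdin is covalently bound, and it usefully removes imidazole before BCA and coupling. Sonicating one large batch generates heat, but smURFP is robust and ordinary pulsing on ice should be sufficient.

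Book the shaker for two litres, but keep the arabinose at 0.002%, using half as many flasks at the protocol's fill volume so that aeration stays the same. Expect roughly half the usual protein and coat correspondingly fewer beads. If you need more beads than that supplies, grow a second batch the same way, since reducing the volume should cost only quantity, while raising induction could cost the brightness you are after.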